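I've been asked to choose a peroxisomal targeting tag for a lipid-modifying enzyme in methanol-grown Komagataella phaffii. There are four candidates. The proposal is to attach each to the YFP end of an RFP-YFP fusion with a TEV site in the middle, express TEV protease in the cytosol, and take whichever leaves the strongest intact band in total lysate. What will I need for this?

What catches my eye is that cutting and import will be competing in living cells, and total lysate won't show me which came first. In glucose-grown S. cerevisiae, tags that imaging easily distinguishes can give similar-looking cleavage. That rests on a single reporter with no band measurements, and I don't know that it carries over to this yeast.

I should follow the RFP. Early cutting leaves it cytosolic, while imported RFP stays put. I'll titrate the protease, measure peroxisomal over cytosolic RFP brightness by confocal, and confirm without protease using moderately expressed, tagged VioE-YFP plus cytosolic VioA and VioB. Less green pigment by HPLC, relative to pex5Δ, should mean better import.

Is this certain to work? No. These readouts work in baker's yeast on glucose, and I'm changing both species and carbon source. I'll therefore start with known fast and slow tags at zero, intermediate and high protease, splitting cultures between imaging and a rapidly quenched, quantitative blot. If only the images separate them, I'll choose by imaging.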